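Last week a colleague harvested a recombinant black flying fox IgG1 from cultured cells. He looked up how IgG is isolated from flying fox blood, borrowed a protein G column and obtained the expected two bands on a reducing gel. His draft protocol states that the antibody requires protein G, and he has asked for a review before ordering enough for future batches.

Most people would likewise follow the serum literature, but "requires" is unsupported. Polyclonal preferences may not transfer to an individual subclass, and this IgG1 also purifies on protein A. He should base the protocol on the construct's subclass, comparing CH2–CH3 contact residues with human IgG1 whenever an Fc is untested.

Before ordering, he should run an aliquot over protein A below capacity, elute at pH 3.0 and neutralise promptly. Equivalent recovery is not established, so he should compare heavy chain across load, flow-through and eluate, returning to G if much intact antibody escapes.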